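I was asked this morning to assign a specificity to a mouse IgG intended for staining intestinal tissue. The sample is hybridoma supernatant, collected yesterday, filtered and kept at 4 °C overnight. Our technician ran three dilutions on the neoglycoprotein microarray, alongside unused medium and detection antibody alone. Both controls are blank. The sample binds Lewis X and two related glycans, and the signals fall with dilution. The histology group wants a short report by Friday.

Most people would subtract the background, rank the spots and look for a feature shared by the strongest binders. Is there any reason for me to do otherwise?

I would hesitate if this were purified IgG that had been frozen in plain buffer. That can damage an antibody so that it picks out a few spots convincingly, even with a normal size-exclusion trace. Acid elution from Protein A can do something similar. For such material, I would want trehalose or BSA added before freezing, and I would inspect the damage-sensitive spots before believing a hit.

This antibody, however, came out of culture yesterday and has only been filtered and refrigerated. It has met neither a freezer nor an elution buffer, so those sources of false binding are absent. There is no need to request a stabilized preparation.

I will go ahead with the usual analysis, averaging replicate spots and comparing the related glycans across dilutions. My report will give Lewis X as the likely epitope, with routine confirmation by ELISA.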